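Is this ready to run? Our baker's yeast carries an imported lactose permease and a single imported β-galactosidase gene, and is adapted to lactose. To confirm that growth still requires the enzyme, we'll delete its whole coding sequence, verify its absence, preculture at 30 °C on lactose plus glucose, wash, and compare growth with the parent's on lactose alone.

You'll be expanding an impaired strain in the presence of its test substrate, which can favour any cell that overcomes the impairment. Similar competition probably explains why bacteria bearing costly DNA edits dwindle during prolonged culture. In glycerol-evolved, enolase-deficient E. coli with serA reverted, a glycerol-containing preculture probably enriches new mutants, making the reverted mutation seem needless.

That requires an easy genetic route back, and there many single substitutions will do. Your deletion leaves no gene to repair, and baker's yeast has no β-galactosidase of its own to deregulate. The lactose has no ready supply of suppressors to enrich.

Go ahead with lactose plus glucose, wash as planned, and read the comparison in the ordinary way.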